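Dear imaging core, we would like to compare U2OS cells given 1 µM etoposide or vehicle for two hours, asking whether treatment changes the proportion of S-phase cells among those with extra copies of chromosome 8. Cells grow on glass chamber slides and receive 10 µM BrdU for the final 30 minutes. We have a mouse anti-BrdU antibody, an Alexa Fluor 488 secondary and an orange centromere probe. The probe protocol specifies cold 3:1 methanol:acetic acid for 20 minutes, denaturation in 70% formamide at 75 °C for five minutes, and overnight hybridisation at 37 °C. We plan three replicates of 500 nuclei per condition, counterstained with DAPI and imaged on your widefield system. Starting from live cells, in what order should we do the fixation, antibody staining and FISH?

The antibody can only see BrdU in single-stranded DNA, so staining before denaturation would miss most of the S-phase label. I could open the DNA with hydrochloric acid and stain first, but that risks degrading the FISH target and then sends the antibodies through hot formamide. The probe protocol already denatures the DNA, and BrdU, being part of that DNA, survives both methanol:acetic acid and hybridisation. Some strands will reanneal overnight, but enough normally stays accessible in fixed nuclei. That favours staining last.

Could something else turn a nucleus green? Etoposide causes breaks and stretches of single-stranded DNA, but these give no specific signal without incorporated BrdU, and repair synthesis during a 30 minute pulse should be slight beside replication. The opposite error concerns me more. Etoposide can slow replication, so treated S-phase cells may be dimmer, and marginal detection could make them look negative. That calls for a sensitivity check, although it gives me no reason to change the order.

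For the orange spots, I wonder whether bright BrdU foci could bleed through and pass for extra centromeres, specifically in S-phase cells. Suitable bandpass filters separate Alexa Fluor 488 from orange dyes well, so I don't expect that. Replicated centromeres can appear as close doublets, but ordinary scoring counts those as one. Two hours is also too short for much new missegregation, so copy number should mostly reflect the already aneuploid U2OS population.

I am confident in fixation first, FISH second and antibody staining last. After the BrdU pulse, rinse in PBS, fix in cold 3:1 methanol:acetic acid for 20 minutes and air dry. Denature in 70% formamide at 75 °C for five minutes, dehydrate through cold ethanol, hybridise overnight at 37 °C and complete the stringency washes. Then move to PBS, block, apply anti-BrdU and the secondary, counterstain with DAPI and mount, with no separate acid denaturation. Before the three replicates, run one pilot slide with vehicle and etoposide wells, each with and without BrdU, to confirm that the dimmer treated nuclei still separate clearly from background.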